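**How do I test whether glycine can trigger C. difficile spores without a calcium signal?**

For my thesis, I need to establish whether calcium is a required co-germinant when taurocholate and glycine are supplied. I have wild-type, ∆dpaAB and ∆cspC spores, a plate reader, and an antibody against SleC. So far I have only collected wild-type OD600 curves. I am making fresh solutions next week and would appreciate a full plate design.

**Accepted answer:** Make your minus-calcium wells by simply leaving out CaCl2, keeping whatever traces the reagents and spores bring. Germination appears to need low-micromolar calcium, probably as a cofactor, whereas calcium as the sole co-germinant is half-maximal at about 2–5 mM. A chelator removes both functions and makes the signal seem indispensable. Chelex treatment might too, although that is untested.

Here is how to build the plate.

1. Choose the ∆dpaAB spores. Your wild type releases enough calcium during germination to stimulate nearby spores.
2. Supply 0.2% taurocholate and 50 mM glycine in ordinary buffer. Name these wells "no added calcium," and pair them with wells containing millimolar CaCl2. Germination in the first set shows that the signal is unnecessary.
3. Reserve other wells for an EGTA series, such as 0, 2, 3, 5, 7, 10, 25 and 50 µM. Pick the smallest dose that largely blocks germination, often around 5 µM.
4. On a follow-up plate, use that dose to compare no addition, EGTA only, equimolar CaCl2 only, and EGTA plus CaCl2. Inhibition with at least partial rescue supports a separate trace need, as long as calcium alone does not stimulate. If it does, that dose cannot separate the functions.
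5. Check anything that looks negative. These spores lose only about 35% of their OD when fully germinated, against 50% for wild type, and need roughly four times more glycine. Expect a 10–15% fall in an hour without added calcium. Include ∆cspC for settling and 1% taurocholate with 10 mM glycine as a stronger trigger, and blot for pro-SleC cleavage when responses are faint.

In your thesis, stop short of claiming calcium independence. The cofactor role is inferred, its target is unknown, and EGTA also captures other metals. These doses come from one strain background in HEPES/NaCl at pH 7.5, so repeat the titration whenever you change strain or buffer.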